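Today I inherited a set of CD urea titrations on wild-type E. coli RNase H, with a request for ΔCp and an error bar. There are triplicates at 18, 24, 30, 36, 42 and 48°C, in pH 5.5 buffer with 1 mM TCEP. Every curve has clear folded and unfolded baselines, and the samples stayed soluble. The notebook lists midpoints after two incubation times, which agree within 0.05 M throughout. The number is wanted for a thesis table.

The natural first move is to put every temperature into one Gibbs-Helmholtz fit. Is there any reason not to? That goes wrong for this protein when melts extend below 15°C, because apparent ΔG plateaus there, which weakens the curvature and pulls ΔCp down. My lowest temperature is 18°C. Nothing falls in that range, so the ordinary fit to all six temperatures is right.

1. I will fit each titration to a two-state model with sloping baselines and a linear dependence of ΔG on urea, giving eighteen values of ΔG in water. The agreement between incubation times already answers the question of equilibration.

2. I will convert to kelvin and fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Here Ts is where stability is greatest, and ΔHs is the unfolding enthalpy at Ts. Sensible starting guesses are 295 K for Ts, 3 kcal/mol/K for ΔCp and my largest ΔG for ΔHs.

3. I will use the urea data alone. A thermal midpoint counts as a ΔG = 0 point only when unfolding reverses, with about 80% or more of the signal returning on cooling, and the wild type does not manage that at pH 5.5.

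4. I will plot residuals against temperature, as for any fit. Six temperatures against three parameters leave room for a poor fit to show itself.

5. For the error bar, I will resample the three replicates with replacement at each temperature, refit a couple of thousand times, and take the central 95% of the ΔCp values.

6. The table will give ΔCp with that interval, along with Ts, ΔHs, the construct, the buffer and the fitted range of 18 to 48°C.

There is no call to trim these data or request further melts, so I can run the fit this afternoon.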